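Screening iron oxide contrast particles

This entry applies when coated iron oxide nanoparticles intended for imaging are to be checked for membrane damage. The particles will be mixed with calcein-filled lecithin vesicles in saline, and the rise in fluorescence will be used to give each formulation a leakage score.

1. Divide one vesicle batch between saline and NaCl-free sucrose, both matched to its internal osmolarity. Fluid phosphocholine vesicles leak rapidly with 10 nm citrate-stabilised gold plus NaCl, but hardly with either alone. Whether iron oxide behaves similarly is an open question.
2. Run both media with and without particles, because a flat saline blank cannot expose a joint effect.
3. Subtract each medium's blank and normalise to detergent lysis, so that scores are comparable.
4. Record both scores with their media, marking formulations that cause leakage only in saline as salt-dependent.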